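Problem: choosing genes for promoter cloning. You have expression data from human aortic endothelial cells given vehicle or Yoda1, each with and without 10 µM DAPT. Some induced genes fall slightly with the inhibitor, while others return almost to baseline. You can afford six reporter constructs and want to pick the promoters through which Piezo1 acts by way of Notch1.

The usual approach is to shortlist every gene that DAPT lowers, but this can admit genes that merely follow calcium. At 10 µM, DAPT can remove about 30% of the endothelial calcium response to Yoda1. Losing a quarter or a third of induction therefore implicates neither Notch nor γ-secretase by itself, even with cleavage blocked and basal expression steady. Near-complete loss is more persuasive.

Before ordering constructs, work through these steps.

1. Cross vehicle and Yoda1 with vehicle, DAPT and 5 µM GI254023X. This ADAM10 inhibitor is the key comparison because it can stop Notch1 cleavage with no detectable effect on calcium entry.
2. Blot for cleaved Notch1 at 30 minutes. Measure candidate transcripts at two hours, alongside HES1, HEY1 and DLL4 as positive controls. Normalise everything to the shared vehicle group, since inhibited basal cleavage may approach background.
3. Measure calcium in parallel wells with the same doses and inhibitor timing. Load 2 µM fura-2-AM for one hour, wash for 30 minutes, record 60 seconds of baseline and add Yoda1.
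4. Integrate the baseline-subtracted 340/380 ratio over a fixed window that includes the sustained phase. Subtract the matching control without Yoda1. Fractional loss is 1 − (area with inhibitor / area with vehicle). Rely on your own value, as the 30% figure rests on limited evidence from one cell type with both drugs added together.
5. If calcium falls, do not subtract its percentage from the expression loss, because the relationship may be nonlinear. You can lower Yoda1 until calcium matches the DAPT wells and compare induction, although this control is unvalidated.
6. Knock down NOTCH1 and recheck calcium, since both proteases have other substrates.

Clone promoters from genes whose induction falls under the interventions that spare calcium. Set aside those lowered only by DAPT when the other treatments also suppress cleaved Notch1.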